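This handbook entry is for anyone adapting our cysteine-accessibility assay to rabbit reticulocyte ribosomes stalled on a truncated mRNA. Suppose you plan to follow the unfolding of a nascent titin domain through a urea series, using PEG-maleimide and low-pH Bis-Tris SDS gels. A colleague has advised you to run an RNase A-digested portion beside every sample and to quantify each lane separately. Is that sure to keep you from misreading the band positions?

Yes, provided digestion is complete, the comparison will reveal a shift that depends on the tRNA, because it shows the same chains with and without it. Without the comparison, such a shift can be mistaken for cleavage or unfolding, and boxes at a fixed height miss signal.

The shift is established for SecM-stalled E. coli FLN5 complexes on 12% gels at pH 5.7. Their peptidyl-tRNA runs lower after intermediate urea despite SDS, and digestion makes migration uniform. Experience there is that the labelled fraction remains usable. Whether reticulocyte complexes shift at all is what your first gel will tell you.

1. Complete the urea incubation and labelling, then quench. This order matters because a released chain may fold differently.
2. Divide every sample in the series and digest one portion with RNase A. Keep the other, since digestion makes tRNA-bound and released chains indistinguishable.
3. Run each pair side by side. The undigested bands should be higher. If they are not, either digestion failed or the tRNA had already been lost, and you should resolve that first.
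4. Inspect the digested rows. Unevenness calls for a search for incomplete digestion, proteolysis or gel distortion. After complete digestion, a band below the full-length, unlabelled chain suggests proteolysis or truncation.
5. Inspect the undigested rows. If they alone dip, attribute the dip to the tRNA and position the boxes lane by lane so that each contains its whole band. If both sets are level, quantify as usual.
6. Subtract background and calculate labelled/(labelled + unlabelled). This fraction reports cysteine exposure, whereas band height is no measure of folding.
7. Check ribosome integrity separately, for example by sucrose gradient, because the paired lanes do not show that the tRNA or ribosome is intact. The working limit for E. coli is about 3 M urea. Establish the limit for your ribosomes and fit the points below it.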